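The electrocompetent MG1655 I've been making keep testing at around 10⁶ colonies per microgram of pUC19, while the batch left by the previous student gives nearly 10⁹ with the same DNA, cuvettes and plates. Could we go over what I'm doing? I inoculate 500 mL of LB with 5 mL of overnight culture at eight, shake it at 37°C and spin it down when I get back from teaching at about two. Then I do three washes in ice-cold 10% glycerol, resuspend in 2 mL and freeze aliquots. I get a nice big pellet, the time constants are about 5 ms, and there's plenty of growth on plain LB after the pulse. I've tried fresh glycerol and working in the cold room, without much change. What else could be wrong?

You're almost certainly harvesting too late. After six hours at 37°C, a 1:100 MG1655 culture is at or near stationary phase, when cells electroporate poorly. The big pellet fits that, while your time constants and survival argue against salt or excessive killing.

For the next batch, I'd do this:

- Grow the cells in a 2 L flask, start reading OD600 at 90 minutes, and harvest at 0.4 to 0.5, usually after about two hours. On teaching days, inoculate when you get back, using prewarmed LB.
- Chill the flask in ice water for 15 to 20 minutes, spin at about 4,000 g for 15 minutes at 4°C, and wash as before. Pour off promptly, because pellets in glycerol are loose.
- Expect a much smaller pellet and resuspend it in about 1 mL in total. Snap freeze 50 µL aliquots and store them at −80°C.

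Test them beside the old batch with 10 to 100 pg of pUC19, adding SOC immediately after the pulse. To confirm the cause, measure a tenfold dilution of your usual two o'clock culture, which I'd expect to give a corrected OD above 2.

If the new batch is still poor, pulse some cells before freezing to check for freezing losses, and restart from the previous student's strain stock in case yours differs.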